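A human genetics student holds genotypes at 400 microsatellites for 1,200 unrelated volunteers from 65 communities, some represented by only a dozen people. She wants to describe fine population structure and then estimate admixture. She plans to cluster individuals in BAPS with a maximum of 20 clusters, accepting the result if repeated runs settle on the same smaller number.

**1. Why would agreement below the maximum be insufficient?**

The maximum also restricts the starting partition. Twenty initial clusters average 60 people each, so a dozen people from a slightly distinct community can be absorbed and never recovered. All replicates share this handicap.

**2. How can she find out whether the search has failed?**

She should cluster the communities as groups, say ten times with a maximum of 30, and note the best log marginal likelihood. That solution is also a valid arrangement of individuals. With the same people, loci and model, a lower individual-level score shows that the optimum was missed.

**3. What should she do if her score is lower?**

She should repeat the search at maxima such as 100, 300, 500 and 800 until it at least ties the community score and improves no further. Evidence for particular values is thin, so her scores must guide her. If possible, she should also initialize from the community solution. After comparing memberships, she uses the best partition for admixture, without claiming that it is the global optimum.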